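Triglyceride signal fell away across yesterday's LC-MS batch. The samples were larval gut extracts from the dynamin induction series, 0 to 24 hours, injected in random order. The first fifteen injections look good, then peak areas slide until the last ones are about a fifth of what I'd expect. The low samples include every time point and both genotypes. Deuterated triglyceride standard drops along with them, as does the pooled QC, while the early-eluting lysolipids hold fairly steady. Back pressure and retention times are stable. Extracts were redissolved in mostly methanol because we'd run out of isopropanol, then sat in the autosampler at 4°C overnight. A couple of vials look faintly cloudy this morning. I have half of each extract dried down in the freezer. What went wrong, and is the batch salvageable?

Your triglycerides most likely came out of solution. They dissolve poorly in cold methanol, whereas lysolipids stay soluble, which fits the cloudiness and the matching fall in the standard and QC. The frozen halves should be fine, so the experiment is salvageable.

Here is what I'd do, in order.

1. Test a cloudy vial before touching the reserves. Bring it to room temperature, add an equal volume of isopropanol, vortex, sonicate for five minutes and reinject beside a freshly made standard. Recovery, after allowing for dilution, confirms precipitation.
2. If the fresh standard is also low, suspect source fouling or falling ammonium adduct formation. Clean the source inlet and make fresh mobile phase with your usual ammonium salt. If only the old vial stays low, dry it down and redissolve it in the same vial, since lipid may be stuck to the wall.
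3. Get isopropanol before redissolving the reserves. Use 2:1:1 isopropanol, acetonitrile and water, or 9:1 isopropanol and methanol for very fatty extracts. A 1:1 mix of butanol and methanol is a good alternative. Use glass vials and inject only 1 to 2 µL to protect the early peaks.
4. Set the autosampler to about 15°C, and check that a pooled QC holds its signal over the planned run length before committing the samples.
5. Rerun the whole set in random order, with blanks and a QC every six to eight injections. Aim for triglyceride QC variation below about 20% with no downward trend.

I wouldn't report yesterday's triglyceride values, even normalised. Long, saturated species tend to precipitate first, so one deuterated standard cannot correct them all, and a fivefold loss is too much for QC drift correction. The first fifteen injections are useful as a cross-check, and the lysolipid data are probably usable if their QCs pass. If the original vials recover fully, you can rerun those and keep the frozen halves in reserve.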